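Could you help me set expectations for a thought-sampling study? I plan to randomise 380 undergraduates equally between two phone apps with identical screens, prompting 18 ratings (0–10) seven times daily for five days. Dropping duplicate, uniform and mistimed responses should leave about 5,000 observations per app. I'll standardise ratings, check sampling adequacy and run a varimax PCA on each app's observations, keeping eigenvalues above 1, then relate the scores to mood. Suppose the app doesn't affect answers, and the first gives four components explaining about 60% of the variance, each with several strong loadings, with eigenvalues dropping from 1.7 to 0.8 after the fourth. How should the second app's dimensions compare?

Randomisation and the absence of an app effect make the two datasets samples from the same population, so the comparison depends on how sampling noise measures up against the structure. Four components explaining 60% of 18 standardised items have eigenvalues totalling 10.8. The remaining fourteen share 7.2, averaging about 0.5.

The first risk is that the components are accidents of the sample. Each app's 5,000 observations come from 190 people giving about 26 reports each, so they are not independent, and the information about stable personal differences saturates well before the last prompt. A rough effective sample of 500 to 2,000 gives correlation errors of 0.02 to 0.045. Even with only 190 independent observations, the error would be about 0.07, against correlations of roughly 0.4 to 0.5 between items loading strongly together. Noise is far too small to have built this pattern.

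The second risk is that the eigenvalue cutoff retains a different number of components. An eigenvalue's relative standard error is roughly the square root of 2/n. At an effective sample of 500, that gives about 0.11 for the fourth and 0.05 for the fifth. The fourth would have to fall by 0.7, or the fifth rise by 0.2, and both are unlikely even allowing for error in both samples. Similar eigenvalues among the retained components could let the unrotated axes mix, but the gap of 0.9 stabilises the space they span, and varimax should recover the same clusters of strong loadings within it.

The second app should therefore give essentially the same four dimensions, explaining about 60% of the variance, give or take a few points. Loadings should mostly agree within about 0.1, with Tucker congruence around 0.95 or higher. Components may change order or sign, and weakly loading items may switch allegiance, so they should be matched by loading pattern before their relations to mood are compared.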